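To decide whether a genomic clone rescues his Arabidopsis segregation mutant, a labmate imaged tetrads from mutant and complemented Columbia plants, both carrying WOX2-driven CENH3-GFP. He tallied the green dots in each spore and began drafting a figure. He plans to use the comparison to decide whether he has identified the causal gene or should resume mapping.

Most people would simply compare those tallies, but both genotypes could look identical whether or not rescue occurred. Tetrads lack WOX2-driven labeling, and their spores typically contain an autofluorescent dot that lasts until the mid-uninucleate stage, even without a transgene. He should recount whole-nucleus stacks of enlarged, vacuolate, late uninucleate spores, whose single nucleus is labeled and still decondensed, excluding doublets. Because findings elsewhere are mixed, he should first image reporter and nontransgenic bud series identically, confirming that only reporter spores show dots at that stage. Then he can judge rescue.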